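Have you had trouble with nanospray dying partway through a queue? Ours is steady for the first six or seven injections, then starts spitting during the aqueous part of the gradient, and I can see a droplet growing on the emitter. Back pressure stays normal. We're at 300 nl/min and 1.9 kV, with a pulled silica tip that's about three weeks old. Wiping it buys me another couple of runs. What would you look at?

I'd replace the emitter first. Three weeks is a good life for pulled silica, and a fouled or eroded tip lets liquid wet the outside. It fails in the aqueous part of the gradient because high surface tension makes that the hardest to spray. Temporary recovery after wiping fits this well, and normal pressure argues against a significant clog.

I'd work through it in this order:

1. Fit a fresh tip. Compare the old one under a microscope for deposits or chips, and avoid wiping the new one, since that easily damages the orifice. If the column is packed into the tip, try rinsing the outside with 50% isopropanol, with the voltage off, before sacrificing it.

2. Check voltage and position. Your 1.9 kV is reasonable but may be marginal. At starting conditions, raise it in 100 V steps until the spray is steady, then add about 100 V, usually ending at 2.0 to 2.3 kV. Keep the tip about 2 mm from the inlet, or at your source's recommended distance, and back off if you see a glow or the current jumps.

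3. Inspect the electrical contact. An oxidised electrode or a bubble at the liquid junction can give erratic spray current. Clean the electrode, remake the fitting and purge with fresh, degassed solvents containing 0.1% formic acid.

4. Look at the samples if a new tip also fails within a few injections. Salts, lipids and detergents build up on it, so improve the cleanup or wash a trap to waste before eluting. Clean the inlet too.

For a quick diagnosis, raise the voltage by 200 V while the droplet is forming. Recovery suggests a marginal field, often from tip wear. Then run ten blanks or clean standards on the new tip. If those hold but real samples fail, suspect contamination.

Also check whether the voltage switches off during loading or equilibration, because continued flow then leaves a droplet that dries into deposits. If fouling persists, a stainless steel emitter is usually more forgiving.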